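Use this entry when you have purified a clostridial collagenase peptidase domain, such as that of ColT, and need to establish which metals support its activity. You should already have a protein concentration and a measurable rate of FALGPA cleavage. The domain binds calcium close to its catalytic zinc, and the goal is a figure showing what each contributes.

The customary approach is to remove zinc with 1,10-phenanthroline and then supply it again. In the ColT domain, however, a night in 10 mM phenanthroline eliminates about half the activity, and zinc, calcium and their combination all fail to restore it. The mechanism is unknown, and the failure is no evidence against zinc dependence.

1. **Incubate with 10 mM EDTA overnight at 4 °C.** This choice matters most, because EDTA inactivation can be reversed. Carry a mock alongside to account for handling.
2. **Desalt into 250 mM Tricine, 400 mM NaCl, pH 8.2, without added metals.** Leftover chelator would capture the metals you add next.
3. **Dilute to 0.1 mg/ml and split both preparations four ways.** Add nothing, 10 µM ZnCl₂, 10 mM CaCl₂ or both for 30 minutes at 4 °C. The combination is essential because either metal alone does little. Retitrate zinc if you replace Tricine, which binds it.
4. **Assay about 10 µg/ml enzyme in matching buffers at 25 °C and 345 nm.** Include a stripped sample with 1 mM EDTA present, since chelation during turnover gives the lowest baseline.
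5. **Vary FALGPA from about 0.03 to 3.5 mM and fit v = Vmax[S]/(Km + [S]).** Repeat triplicates independently, because scatter can exceed single-metal effects. The change should lie mainly in Vmax.
6. **Normalize to the mock given both metals.** Gel-filtered enzyme may be only half active, so an unsupplemented reference can double apparent recovery.
7. **Look for roughly fourfold rescue from a nonzero baseline.** Considerable activity outlasts overnight chelation, so do not keep stripping in pursuit of zero.

These expectations apply to one isolated domain, one peptide and overnight treatment, and other labs' results are mixed. Check your own enzyme by piloting both chelators with all four additions and choosing the one with better recovery.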